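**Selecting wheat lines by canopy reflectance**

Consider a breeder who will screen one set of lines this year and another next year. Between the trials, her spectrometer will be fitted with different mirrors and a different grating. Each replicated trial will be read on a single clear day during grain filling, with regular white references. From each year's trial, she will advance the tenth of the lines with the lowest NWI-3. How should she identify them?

She should rank the lines in the ordinary way. For each plot, she calculates NWI-3 as (R970 − R880)/(R970 + R880), where R is reflectance at the stated wavelength in nanometers. She then estimates line means, allowing for the trial's blocks, and sorts them. Lower values indicate more canopy water.

A change of optics needs attention when absolute values from different setups are compared. Two configurations of one model, differing in mirrors and grating, give offset NWI-3 in wheat, although this has been reported only in passing. A ranking that mixed both years, or a fixed index threshold carried between them, would call for simultaneous readings of the same plots with both setups and a verified correction of any offset that mattered.

Here, however, each line competes only with others in its own trial, all measured with one configuration. An offset shared by those plots moves every line mean equally and leaves their order intact, whatever its cause. The breeder therefore needs no overlap measurements or correction, and advances the lowest tenth from each year as planned.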